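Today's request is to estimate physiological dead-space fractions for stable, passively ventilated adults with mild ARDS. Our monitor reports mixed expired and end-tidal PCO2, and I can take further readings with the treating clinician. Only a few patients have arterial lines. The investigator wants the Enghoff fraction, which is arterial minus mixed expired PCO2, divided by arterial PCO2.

I must get the arterial term from the first exhalation after a 10-second end-inspiratory hold, with expiration set to 4 seconds, in patients who can tolerate it. Its final PCO2 averages just 1–2 mm Hg above arterial, so I will add no dilution correction. Ordinary end-tidal values run about 11 low and would understate the fraction.

Mixed expired PCO2 must come from normal breaths beforehand. I will carry an error standard deviation of about 3 mm Hg through the calculation and, because validation is sparse, compare against pre-hold blood wherever there is a line.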